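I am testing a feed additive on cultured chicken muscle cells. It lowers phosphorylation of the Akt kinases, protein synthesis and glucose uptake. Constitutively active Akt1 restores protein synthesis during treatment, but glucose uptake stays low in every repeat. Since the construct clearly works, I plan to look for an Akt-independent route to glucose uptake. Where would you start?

Start with Akt1's relatives, which remain inhibited and may control glucose uptake. Restored protein synthesis validates your construct only for Akt1's jobs.

Knock down each expressed isoform separately, confirm that the others are spared, and measure both outputs. Combine knockdowns if none works alone. Check whether two distinct pan-Akt inhibitors lower uptake without the additive. Test the shared upstream regulator too, asking whether sustaining PI3K activity blunts the additive's effect. If uptake follows another isoform, attempt rescue with its active form. Look elsewhere if verified family-wide inhibition leaves uptake unchanged.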